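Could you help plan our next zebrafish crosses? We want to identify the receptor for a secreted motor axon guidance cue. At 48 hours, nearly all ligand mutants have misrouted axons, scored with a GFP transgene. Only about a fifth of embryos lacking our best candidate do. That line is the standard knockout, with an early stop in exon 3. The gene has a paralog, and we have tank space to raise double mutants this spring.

Reserve those tanks until you know whether the exon 3 mutant makes receptor. Alternative splicing or a later start codon can get around an early stop, and a little protein may guide most axons correctly. A worse double mutant would be hard to interpret, since a partial allele can be enhanced from within its pathway or from a parallel one.

Check whether every isoform includes exon 3. Then blot mutant and wild-type embryos collected while the axons are growing, choosing an antibody that can see the possible shortened products. Transcript levels cannot answer this question.

Unless the protein is convincingly absent, remove the coding region with flanking guides and blot the new line. Score it together with the old line, ligand mutants and wild type, recording how many embryos are affected and how badly. Confirm with an axonal antibody stain and a second null allele.

Should the deletion match the ligand mutant, you can explain the discrepancy without the paralog. Should it stay milder, cross the paralog mutation into the deletion line.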